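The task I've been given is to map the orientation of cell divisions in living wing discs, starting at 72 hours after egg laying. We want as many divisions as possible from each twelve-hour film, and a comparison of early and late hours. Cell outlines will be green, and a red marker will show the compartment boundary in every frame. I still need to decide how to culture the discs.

Rotation of the specimen would ordinarily be the first concern, but I can measure every angle against the marked boundary.

The harder demand is that tissue must go on dividing long after leaving the animal. Without the body to dispose of inhibitory substances, an explant may keep its shape while its proliferation dwindles.

If I reach for the usual low-ecdysone medium, developed largely on older discs, mine may do just that, probably because adenosine is no longer being broken down by larval enzymes. My late sample would be thin and possibly unrepresentative, and I could mistake a failing culture for a developmental change.

I'll use buffered Grace's medium with 5% serum, adding 20 nM 20-hydroxyecdysone and 8.3 ng/ml adenosine deaminase on the day, and image at 22 °C. Methoprene stays out, as it reportedly doesn't improve matters. The enzyme's dose is a starting point based on qualitative experience, so I'll first count late mitoses in siblings given enzyme or vehicle from dissection, and titrate if needed. Until I've done that, I won't put any early decline down to missing insulin or the discs' own limits.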